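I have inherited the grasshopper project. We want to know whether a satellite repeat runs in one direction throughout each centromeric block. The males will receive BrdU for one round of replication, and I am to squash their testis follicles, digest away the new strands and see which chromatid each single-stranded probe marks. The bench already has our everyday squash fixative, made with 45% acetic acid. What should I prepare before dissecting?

I need a different fixative. Within minutes, 45% acid can damage DNA enough to allow BrdU-independent hybridization, probably by giving exonuclease III entry into both strands. I could mistake the resulting signal for inverted repeats. I will fix for 4–5 minutes in 13% acetic acid/4% formaldehyde instead. That recipe comes from experience with fly testes, so I must check it in grasshoppers by taking follicles without BrdU through every step. Unless they are essentially dark, I will lower the acid again, making sure the chromosomes still spread.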